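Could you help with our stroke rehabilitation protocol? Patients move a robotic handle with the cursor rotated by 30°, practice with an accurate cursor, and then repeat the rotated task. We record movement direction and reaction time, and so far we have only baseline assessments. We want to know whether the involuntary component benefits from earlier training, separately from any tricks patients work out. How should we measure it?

Most people would sprinkle in no-cursor trials and ask patients to drop their tricks for that reach. However, switching can be incomplete. With a retained fraction λ, the probe change is approximately the implicit change plus λ times the aiming change. Remembered aiming surges early in retraining, so you could see a benefit while recalibration actually declines. Here is a safer plan.

First, keep one instruction throughout training. Ideally, send the cursor along a fixed path 15° from the target for 80–100 four-target cycles each time. Tell patients that its direction is unrelated to their movement and that they should disregard it and reach for the target. If you need the real rotation, have them try to hit the target and state their aim before every reach, then subtract it from hand angle. Asking can promote aiming, so ask identically both times.

Second, close each exposure with roughly ten cycles of straight reaching without feedback. Equalize the rests beforehand, because adaptation fades quickly.

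Third, clear the first adaptation, since any remainder resembles savings. Reverse the fixed path until median hand angle is within 5° of the target for six consecutive cycles, then provide thirty or more accurate cycles. Restoring accuracy immediately would invite strategies. For the real rotation, make accurate practice at least as long as training. Look for rebound after one-minute rests.

Fourth, give comparable patients equal accurate practice before their first exposure. Washout feedback alone can lower adaptation by several degrees, so this group is essential for interpreting a decline.

Fifth, specify windows beforehand, such as cycles 3–7 and the final ten. Use two-sided tests, plus cluster permutation across the curves. Early effects need more patients.

Last, confirm that fixed-path patients keep steady reaction times, retain most adaptation in the aftereffect, and report no re-aiming. This version measures only recalibration, so compare it with your rehabilitation task before generalizing.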